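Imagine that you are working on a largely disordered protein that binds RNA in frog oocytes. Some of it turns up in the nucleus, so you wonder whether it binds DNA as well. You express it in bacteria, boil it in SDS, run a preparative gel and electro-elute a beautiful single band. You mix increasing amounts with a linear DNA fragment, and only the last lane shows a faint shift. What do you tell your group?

Most of us would say that the protein is pure and binds DNA poorly. The flaw is that we judged purity with a protein stain. Bacterial RNA can make that entire journey with your protein, and it probably sits just where the DNA would bind.

So split your sample. Give half RNases A and T1, starting at 0.5 and 20 units per 500 nanograms, and give half buffer. Allow thirty minutes at 37 degrees, then titrate them next to each other. You may need severalfold less protein after digestion, or see little change. Too few proteins have been examined to predict which.

Could a new band fool you? Certainly, so run DNA with RNase alone, and run each half without probe.

And if the shift stays weak? Believe it only once you know that the protein is still in solution and the RNA has gone, judged by a gel and an A260/280 around 0.5 to 0.7 after cleanup. If either check fails, try anion exchange, or wash with urea on a column and refold.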